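Whatever is buried inside an assembly can escape detection. Proteins with a GPI lipid anchor, for example, are recognized by their movement into detergent. When aggregated, some stay in water and seem anchorless, probably because the lipid is tucked inside. Unfolding them first with guanidine lets them enter the detergent.

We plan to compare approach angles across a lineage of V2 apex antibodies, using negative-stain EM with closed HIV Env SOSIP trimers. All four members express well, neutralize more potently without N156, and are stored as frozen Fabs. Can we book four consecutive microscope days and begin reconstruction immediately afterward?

The schedule assumes that a site is reachable where subunits meet, although packing can put it out of reach.

- The lipid matches the V2 epitope.
- The aggregate matches the closed apex.
- Apparently anchorless protein matches Fab-free trimer.

Four days might yield Fab only on detached protomers, inviting the claim that this lineage dismantles Env. Unfolding would be no remedy here, because the angles must be measured on trimers.

These Fabs may simply require the occluded-open state, in which protomers spread without separating. Their greater potency without N156 is the reason to try an N156Q trimer, keeping N160 and the other stabilization. Schedule a PGT145 binding test before using that antibody for purification, then EM to confirm intact unliganded trimers, since some N156 mutants bind weakly and assemble less faithfully. Pilot one Fab on mutant and parent. Book the four days once bound trimers appear, and allow time for another strain if they don't.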